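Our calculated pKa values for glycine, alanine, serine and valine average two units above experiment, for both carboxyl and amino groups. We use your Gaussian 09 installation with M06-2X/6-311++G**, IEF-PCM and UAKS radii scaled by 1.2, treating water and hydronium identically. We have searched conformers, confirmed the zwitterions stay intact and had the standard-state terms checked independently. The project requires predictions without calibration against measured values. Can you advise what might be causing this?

My best bet is IEF-PCM with these cavities, which can push amino acid pKas upward. Electron density leaks outside the cavity, especially for anions and zwitterions, and PCM variants handle this differently. UAKS radii are also empirical, and Gaussian 09 changed the PCM implementation and omits nonelectrostatic terms by default.

Try D-PCM with explicit escaped-charge compensation. Keep your solution geometries and thermal corrections, and run single points on everything, including water and hydronium, with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. In the additional PCM section, put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The last sets the compensation, without which the advantage disappears. Confirm that the output shows it, along with the cavitation, dispersion and repulsion terms. Keep your basis, since larger ones tend to raise the pKas, probably because UAKS was fitted with small ones.

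This may not remove the whole offset, so check both groups in glycine first. Also subtract the carboxyl pKa from the amino pKa, which cancels the proton reference. If the gap matches experiment (about 7.3), any remaining error is probably shared, such as hydronium solvation. This is purely diagnostic, so it calibrates nothing.

Keep water and hydronium as your reference. Direct dissociation with the experimental aqueous proton free energy (-270.3 kcal/mol at 298 K, with no water concentration term) may spoil error cancellation and leave you too low. Simply switching to SMD, or to a van der Waals cavity scaled by 1.1, can make the errors much larger.

If an offset remains, calculate the proton reference from protonated and neutral water clusters in the continuum, increasing from four waters until it settles. If the gap is wrong, add a few explicit waters around the charged groups, keeping the same number in each form and sampling several arrangements.

Settle the protocol before running the other three, since choosing radii to match experiment would be calibration. Two units is only 2.7 kcal/mol, so individual errors of one to two units may remain, while differences between compounds should be more reliable.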